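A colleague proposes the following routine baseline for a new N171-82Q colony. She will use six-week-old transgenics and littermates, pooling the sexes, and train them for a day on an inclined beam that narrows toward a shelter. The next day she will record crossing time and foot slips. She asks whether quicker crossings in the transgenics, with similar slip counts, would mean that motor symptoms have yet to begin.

Add a rotarod test for these same mice before calling them presymptomatic. At six weeks, N171-82Q mice can cross faster than their littermates and show no excess of slips with the sexes pooled, yet already fall earlier from the rod. Both proposed readouts could therefore look reassuring in impaired animals.

Not every lab sees this pattern, so establish the direction for this colony and beam. Film the runs, have time, pauses, slips, slides and falls scored without knowledge of genotype, and make the tests two-sided.

If the transgenics are quicker, run two separate follow-up analyses. Leave out runs containing slides, and take a vanishing difference as pointing to sliding. Then return to the full data and subtract pauses. If that closes the gap, the littermates spend longer paused, though it doesn't show that the transgenics are anxious.

Approve the plan with these additions. If fast crossings come with early rotarod falls, record the mice as already impaired and drop crossing time as a standalone measure.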